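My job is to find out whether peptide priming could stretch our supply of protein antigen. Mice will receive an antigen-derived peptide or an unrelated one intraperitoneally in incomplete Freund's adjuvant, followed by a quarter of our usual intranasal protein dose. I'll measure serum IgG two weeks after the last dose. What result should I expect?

My first guess is that the antigen peptide wins. But I'm treating the other arm as though nothing were done to it, and a placeholder with activity of its own shifts the zero from which everything is measured.

Here the placeholder is a foreign peptide in adjuvant. If it depresses the response, I'll see my predicted win even with useless priming, and we'll cut the protein dose on false grounds. So I can't say that a gap would mean a gain.

Unrelated peptides can lower subsequent IgG about threefold, despite having no homology and raising no detectable response after priming. How often is unknown, as is whether it happens at our dose. I'll add a concurrent adjuvant-only group on the same quarter dose and compare log10 titers with Tukey intervals. Useful priming should exceed both controls. If it matches adjuvant alone while the unrelated group falls below, I'll report suppression by the control.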